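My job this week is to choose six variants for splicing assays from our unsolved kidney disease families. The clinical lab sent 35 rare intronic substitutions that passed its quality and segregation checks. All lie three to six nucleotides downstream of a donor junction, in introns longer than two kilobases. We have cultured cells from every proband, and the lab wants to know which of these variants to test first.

Ranking by SpliceAI is the usual first move, and it suits this batch. I would distrust it for variants shortly upstream of an acceptor, where branchpoint damage can score zero. Those need a separate search for mapped branchpoint overlap and new acceptor dinucleotides. But all 35 of mine sit at donor sites, kilobases from that region, and general predictors handle donor changes well. I'll sort by score, weigh phenotype fit, and send the best six for RT-PCR with primers that can reveal exon skipping or use of another donor.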